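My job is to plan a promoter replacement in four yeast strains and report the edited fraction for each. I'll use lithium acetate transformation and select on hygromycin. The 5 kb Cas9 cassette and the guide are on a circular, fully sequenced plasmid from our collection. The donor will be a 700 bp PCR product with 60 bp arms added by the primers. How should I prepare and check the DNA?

My instinct is to use a high-fidelity enzyme and look for the right band. That makes me pause, since a gel merges near-identical lengths and I'd see whichever I expected. A 5 kb Cas9 amplicon can look perfect while probably lacking an overlap, and yeast then builds a plasmid without it. My edited fractions would come out low, and I'd want a terminal-primer PCR and perhaps another polymerase.

But that requires the cassette to be amplified and joined by its ends. Mine goes in as part of a finished, verified circle. The only thing I'm amplifying is a short donor, for which Phusion is adequate.

I'll miniprep the plasmid, make the donor with Phusion, confirm one band at 700 bp and purify it. Each strain gets the plasmid plus 500–1000 ng of donor, and I'll genotype colonies to get the edited fraction.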